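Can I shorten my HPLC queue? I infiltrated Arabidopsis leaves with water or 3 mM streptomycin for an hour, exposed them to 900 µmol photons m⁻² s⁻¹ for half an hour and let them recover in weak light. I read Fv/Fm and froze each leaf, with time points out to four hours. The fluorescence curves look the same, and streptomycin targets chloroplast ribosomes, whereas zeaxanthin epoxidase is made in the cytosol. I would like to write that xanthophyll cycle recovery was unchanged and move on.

Run the samples from both treatments before writing that. Streptomycin can slow zeaxanthin epoxidation after just this sort of mild exposure, with no separation of the Fv/Fm curves. Where the enzyme is made does not settle the matter, because the effect seems to be indirect. It may follow the block in photosystem II repair before any extra damage shows in fluorescence.

Quantify zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) before exposure, at its end and throughout recovery. Make sure you keep the four-hour point. For each leaf, calculate DEPS = 100 × (Z + 0.5A)/(V + A + Z). If both groups reach a similar peak but the treated leaves come down more slowly, that points to reduced epoxidation.

The gap may be only about ten percentage points, so use the scatter in your first runs to decide how many replicates you need. If you see none, check uptake by confirming that your infiltration prevents Fv/Fm recovery after severe stress.

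The evidence is still thin and the repair link is a hypothesis. Also, retention alone would not show that the epoxidase was degraded. That requires immunoblots of total leaf extracts.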